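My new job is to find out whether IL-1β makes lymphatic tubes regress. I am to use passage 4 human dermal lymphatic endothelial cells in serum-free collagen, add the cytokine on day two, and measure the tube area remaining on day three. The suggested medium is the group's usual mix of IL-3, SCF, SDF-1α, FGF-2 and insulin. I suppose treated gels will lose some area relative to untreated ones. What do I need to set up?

Above all, I need tubes to challenge. The usual mix suits blood endothelial cells, but mine would make mostly cords, with a few tubes that seem to collapse unprovoked. I will add forskolin, IBMX, SB239063 and tubacin from the first feed, since that gives open, branched networks in two to three days.

I will make the medium first: Medium 199, Reduced Serum Supplement II with its insulin, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α each at 40 ng/mL. IBMX goes in at 100 µM and the other three drugs at 10 µM. Then I will cast 2 million cells/mL in 2.5 mg/mL collagen I and feed the moment the 30-minute polymerization ends.

At 48 hours I will change the medium, retaining factors and drugs. One set gets 10 ng/mL IL-1β and another stays unstimulated. My positive control gets 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin, which cause regression within a day despite the drugs.

At 72 hours I will fix everything, using toluidine blue for area at positions picked beforehand and CD31 confocal cross-sections to verify lumens.

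There is a catch. With the four drugs present, that dose of IL-1β causes no detectable regression in a day. The cells might express little receptor, or the drugs might hide the response, as they protect blood endothelial tubes from IL-1β. So I cannot call it inactive from those gels alone.

I need two more sets, grown with the drugs and taken off them at 48 hours, one with IL-1β and one without. That pair is informative only if the unstimulated tubes survive withdrawal.

I will start all five sets on the four drugs and include the withdrawal pair in the first run.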